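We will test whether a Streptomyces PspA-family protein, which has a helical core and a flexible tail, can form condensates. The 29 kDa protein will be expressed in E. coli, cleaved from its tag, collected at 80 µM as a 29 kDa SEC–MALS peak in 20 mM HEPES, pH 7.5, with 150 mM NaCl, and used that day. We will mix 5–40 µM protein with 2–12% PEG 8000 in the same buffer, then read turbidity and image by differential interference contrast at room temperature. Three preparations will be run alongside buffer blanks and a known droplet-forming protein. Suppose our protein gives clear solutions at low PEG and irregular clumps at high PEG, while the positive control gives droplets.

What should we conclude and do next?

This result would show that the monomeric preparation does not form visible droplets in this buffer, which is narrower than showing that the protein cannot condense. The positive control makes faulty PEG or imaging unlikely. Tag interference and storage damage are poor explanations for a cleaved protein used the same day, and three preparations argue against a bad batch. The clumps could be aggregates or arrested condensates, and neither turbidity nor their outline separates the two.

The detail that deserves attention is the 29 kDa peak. Members of this family commonly build large rings and rods, so it matters whether PEG met free chains or particles that were already assembled. The measured mass equals that of one chain, and it was obtained in the very buffer used for the assay. The protein is then diluted from 80 µM and tested within the day, which gives it little reason to assemble beforehand. The clumps therefore arise from free subunits exposed to crowder, and there is no sign of a fault in the preparation that needs correcting first.

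I would take the outcome at face value and report that this protein aggregates at high PEG, without detectable droplets, over the range tested. One buffer and one crowder cannot say what it does inside Streptomyces, so that question stays open. The next experiment is a routine extension with protein purified the same way, varying NaCl and pH and trying a second crowder such as dextran. Any round bodies that appear should be watched for fusion before being called liquid.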